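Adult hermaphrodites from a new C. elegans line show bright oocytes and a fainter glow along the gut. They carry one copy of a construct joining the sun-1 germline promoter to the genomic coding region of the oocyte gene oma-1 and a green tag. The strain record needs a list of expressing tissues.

Usually one lists the promoter's tissue and writes off the gut as autofluorescence, which assumes the rest of the construct is silent. Yet retained introns might recruit intestinal GATA factors, a plausible though unconfirmed route to expression.

Gut brightness is therefore G = A + T, where A is autofluorescence and T comes from the tag. Untagged worms have T = 0, so age-matched ones, imaged identically, estimate A. Calculate T = G − mean(A). List the intestine as probably positive if T stands clear of control scatter, is specific to the tag's channel and recurs in an independent insertion.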